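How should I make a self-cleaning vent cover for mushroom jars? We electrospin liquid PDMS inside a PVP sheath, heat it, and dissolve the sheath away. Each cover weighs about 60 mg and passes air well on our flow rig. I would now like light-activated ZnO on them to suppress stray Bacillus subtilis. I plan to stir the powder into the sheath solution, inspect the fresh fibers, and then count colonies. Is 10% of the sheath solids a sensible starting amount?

Leave the powder out of the sheath, and attach it once the silicone has been cured and washed. Spinning ZnO next to liquid silicone can turn your vent into a nearly airtight film, even if only around 1 wt% stays behind.

Neither of your planned checks would warn you. The sheath keeps fresh fibers looking normal whatever is happening inside, and a fused film can still kill bacteria. The particles may disturb curing or mix the two layers, but the cause has not been established.

Here is the full procedure.

1. Spin your usual particle-free fibers onto a mesh held at 100 °C.
2. Keep them at 100 °C for 24 hours.
3. Strip the PVP with three ethanol rinses.
4. Prepare ZnO in isopropanol at 0.1–0.35 mg/mL, allowing roughly 4–14% of the cover's mass, excluding the mesh. Bath volume equals ZnO mass divided by concentration. For your 60 mg cover, 10% is 6 mg, which needs 24 mL at 0.25 mg/mL. Expect clumps if you supply much over a fifth of the cover's mass.
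5. Submerge the cover on its mesh and give it two hours of 365 nm light at 5 mW/cm².
6. Rinse and dry it.
7. Examine the finished cover for merged fibers and put it on your flow rig. Compare it with several plain covers spun alongside, since supposedly identical mats can differ widely.

Only then count colonies, using a particle-free cover given the same UV exposure as your control. Keep the lowest loading that works well enough, because airflow becomes less predictable at the upper end.

You also need a separate filtration test. Alcohol removes electrostatic charge, and one layer may let roughly a third of submicron particles through. The support for this recipe comes from a single ZnO, silicone and PVP system, so verify it on your own covers before fitting a whole shelf of jars.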